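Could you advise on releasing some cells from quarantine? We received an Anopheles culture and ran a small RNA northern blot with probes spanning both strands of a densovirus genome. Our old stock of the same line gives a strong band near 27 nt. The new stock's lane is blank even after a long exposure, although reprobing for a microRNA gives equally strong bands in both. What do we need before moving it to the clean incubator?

The customary reading is that a blank lane beside a good positive control means clean cells, but that assumes every infection generates small RNAs. A blot, like a sequencing library, shows only what the cells have processed. Two stocks of one line can both carry densovirus while just one makes detectable viral small RNAs. Your controls show that the blot worked, and no exposure will reveal molecules that were never produced. Such misses are thinly documented, so check your culture itself.

1. Keep the newcomer in quarantine, however healthy it looks. Its status is undetermined for now.

2. Perform the deciding test, which is RT-PCR. Extract total RNA without size selection, make cDNA with random primers, and amplify two separate densoviral regions plus a host ribosomal protein transcript. Include a known positive template and a water blank.

3. Find out what is amplifying, because densoviral DNA can accompany RNA through extraction. Run untreated, DNase-digested and RNase-digested portions, each with and without reverse transcriptase. A product that withstands DNase and needs the enzyme comes from transcripts. One that withstands RNase comes from DNA, which PCR on a DNA extract can confirm.

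4. Require the two viral regions to agree. If only one amplifies, consider an integrated fragment and try additional regions.

5. Test the old stock too. Its band is piRNA-sized and could reflect integrated sequence. Use individual strand-specific probes to locate the signal, distinguishing 18–23 nt from 24–32 nt species. A 21-nt signal on both strands suggests processed double-stranded RNA. If you instead find antisense piRNAs from one segment, amplify outside it.

6. Log the blot and the infection result separately. A confirmed positive PCR means the newcomer is infected despite its blank lane. Release it as "densovirus not detected" only after a negative direct test with working controls.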